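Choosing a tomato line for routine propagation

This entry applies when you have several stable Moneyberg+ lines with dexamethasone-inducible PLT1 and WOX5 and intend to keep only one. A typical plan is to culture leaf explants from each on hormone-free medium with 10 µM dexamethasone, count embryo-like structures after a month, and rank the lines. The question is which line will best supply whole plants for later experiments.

What can go wrong: That ranking rewards structures that do not become plants. With inducer throughout the medium, explants fill with globular structures that arrest before the cotyledonary stage. This confirms that a line responds, but does not measure its plant yield.

Possible causes: Embryos may compete, overall PLT1 and WOX5 levels may be too high, or extended induction may prevent maturation. None of these has been established.

Remedy: Rank the lines under local induction from alginate beads. Embryos are less numerous this way, but they form cotyledons and can grow into plants.

1. Dispense sterile 1.6% alginate, 10 µl at a time, into an excess of 1% calcium chloride.
2. Hold the resulting beads for over an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8.
3. Load them in that medium supplemented with 10 µM dexamethasone. There is no established duration, so begin with two hours and treat every line alike.
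4. Arrange first true leaves or young cotyledons of matched age on medium with no hormones or dexamethasone, using several plates per line.
5. Apply beads to the upper, adaxial side. One per explant is a sensible first attempt. Give some explants solvent-only beads as controls.
6. Starting at about four weeks, score cotyledonary embryos per explant. Leave globular structures out of the ranking.
7. Continue growing the embryos, expecting shoots about eleven weeks after induction, and then record rooted plants per starting explant.

Limits: The evidence that beads outperform medium covers one construct in Moneyberg+, so with another construct, include dexamethasone plates alongside and compare plant yields. If no treatment exceeds the controls, check that the transgenes are being induced.

Decision: Maintain all the lines until rooting has been scored, then keep the one that gives the most rooted plants per explant.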